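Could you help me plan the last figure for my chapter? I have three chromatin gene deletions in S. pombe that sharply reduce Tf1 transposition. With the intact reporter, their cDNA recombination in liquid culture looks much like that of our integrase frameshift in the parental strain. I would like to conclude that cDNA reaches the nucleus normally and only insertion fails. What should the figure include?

Include catalytically dead integrase before drawing that conclusion. Integrase protein boosts recombination without catalysis, so a pure integration block should leave about two-thirds of wild type. The frameshift loses the protein and leaves under half. By matching it, your deletions fall roughly a third short.

Make several active-site substitutions, verify stable protein and no integration, and assay them beside your deletions. Divide each deletion's recombinants per viable cell by the substitutions' mean. If that ratio falls below one by more than allele and replicate scatter, you cannot call the defect integration-specific.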